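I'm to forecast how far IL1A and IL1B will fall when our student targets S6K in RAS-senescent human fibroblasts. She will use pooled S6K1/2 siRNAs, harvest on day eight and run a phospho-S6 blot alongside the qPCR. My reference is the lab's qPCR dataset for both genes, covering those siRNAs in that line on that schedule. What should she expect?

I would be carrying an effect size from one experiment into another. That gets risky when the intervention changes and a shared marker is taken as proof of equivalence. In these cells, LY2584702 suppresses phospho-S6 but trims IL1A and IL1B only slightly, though silencing either kinase lowers cytokines and scarcely moves the marker. The gap is unexplained, and it makes knockdown figures much too hopeful for that drug.

But that error needs a switch of intervention or endpoint, and there is none here. I am predicting knockdown from the same knockdown, and transcripts from the same transcripts. I'll tell her to expect about the reduction in our dataset, within its usual spread between inductions.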